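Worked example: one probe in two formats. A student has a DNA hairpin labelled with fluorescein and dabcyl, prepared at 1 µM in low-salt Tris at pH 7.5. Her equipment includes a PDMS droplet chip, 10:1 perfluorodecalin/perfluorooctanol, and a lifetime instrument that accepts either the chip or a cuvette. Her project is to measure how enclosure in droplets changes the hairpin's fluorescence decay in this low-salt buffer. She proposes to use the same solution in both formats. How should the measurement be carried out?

Her proposal is correct. Low salt is a problem when droplets in this carrier are meant to report the hairpin's ordinary solution behaviour. It distorts the droplet decay while leaving the cuvette decay unchanged, and such assays should be run at 150 mM NaCl, where the formats agree. This student, however, wants to measure the departure itself. Raising the salt would remove the subject of her project.

The procedure is a direct comparison.

1. Prepare enough folded hairpin in the low-salt buffer for all the measurements, and allow it to equilibrate. Record the exact buffer composition.
2. Split this single sample, sending one portion to the cuvette and the other to the chip. Separate preparations could introduce differences unrelated to format.
3. Use the same low-salt buffer in any additional aqueous inlet, and keep the final DNA concentration equal in the two formats.
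4. Generate droplets at steady flow, noting the flow rates and the position at which they are observed.
5. Record both decays on the same instrument, at the same temperature and with the same excitation and emission wavelengths.
6. Repeat the measurements in each format to find the scatter.
7. Fit all the decays by the same procedure. For each lifetime and normalised amplitude, subtract the cuvette value from the droplet value and compare the difference with the repeat scatter.

Differences beyond that scatter measure the effect of the droplet format, and their size and direction are the results to report. The comparison does not identify a mechanism. The water-oil interface is the likely cause, although material from the carrier, chip or tubing could instead be acting on the DNA or its dyes.

The student should keep her low-salt buffer in both formats and present the difference as the effect of droplets in this carrier.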